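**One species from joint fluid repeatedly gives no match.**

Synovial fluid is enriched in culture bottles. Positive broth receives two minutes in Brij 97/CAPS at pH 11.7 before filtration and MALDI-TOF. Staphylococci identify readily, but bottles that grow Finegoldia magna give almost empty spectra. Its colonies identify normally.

Test buffer tolerance before extracting harder. This treatment reportedly lyses Cutibacterium acnes and often Neisseria meningitidis, which are then lost through the filter. A Gram-positive wall therefore guarantees nothing. Laboratories have had mixed outcomes, so check every target species yourself.

Split a blood-free suspension equally, expose one half to buffer and the other to saline, and filter both. Compare spectra and count retained cells microscopically. Relative recovery is the buffer count divided by the saline count. If only the buffer half fails, validate different lysis chemistry and meanwhile identify colonies from untreated broth.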